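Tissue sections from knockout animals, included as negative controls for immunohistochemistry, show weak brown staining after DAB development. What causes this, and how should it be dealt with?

Weak staining in knockout tissue is usually background from the detection system or nonspecific antibody binding. To find the source, run knockout sections with DAB alone, with everything except the primary, and with the full protocol, alongside wild type.

1. Colour with DAB alone indicates endogenous peroxidase, especially in red cells and granulocytes. Quench with fresh 3% hydrogen peroxide for 10 minutes, or 0.3% for 30 minutes on frozen sections. Brown already present without DAB is pigment, such as haemosiderin or lipofuscin.

2. Staining that appears on adding the detection reagents suggests endogenous biotin or tissue immunoglobulin. Use a biotin-free polymer system, a cross-adsorbed secondary and 5 to 10% serum from the secondary's host. Mouse primaries on mouse tissue need a mouse-on-mouse block.

3. Staining that requires the primary usually means excess antibody or cross-reactivity. Try two-, four- and eightfold further dilutions overnight at 4°C, wash thoroughly, and keep sections from drying. If it persists, change to a knockout-validated antibody.

4. A faint copy of the wild-type pattern may be real protein, from a truncated product or incomplete conditional deletion. Confirm the genotype and check whether the epitope lies outside the deleted region. If the allele only removes the start codon or shifts the frame just after it, translation may restart downstream. Before diluting that pattern away, compare with tissue from a verified whole-gene deletion, where real signal disappears. Without one, report it as possible residual protein.

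Develop both genotypes for the same time, ideally on one slide. A faint, diffuse tint is acceptable if the specific signal is clearly distinct and the control is shown.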